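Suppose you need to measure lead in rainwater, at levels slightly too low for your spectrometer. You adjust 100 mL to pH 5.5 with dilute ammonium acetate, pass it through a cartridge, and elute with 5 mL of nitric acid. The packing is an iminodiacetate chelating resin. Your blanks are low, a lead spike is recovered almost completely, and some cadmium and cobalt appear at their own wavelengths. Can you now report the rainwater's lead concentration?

Yes, you can. Good recovery misleads when it is offered as proof that a DNA sequence recognises lead, since DNA sorbents in weak buffers collect divalent metals fairly indiscriminately. That case calls for a medium that suppresses background binding, and for control DNA. Our packing, however, is iminodiacetate. It contains no DNA and is meant to collect many metals, leaving the spectrometer to distinguish them. So keep the acetate buffer, subtract the procedural blank from the eluate concentration, and divide by the enrichment factor, which is 100/5, or 20.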